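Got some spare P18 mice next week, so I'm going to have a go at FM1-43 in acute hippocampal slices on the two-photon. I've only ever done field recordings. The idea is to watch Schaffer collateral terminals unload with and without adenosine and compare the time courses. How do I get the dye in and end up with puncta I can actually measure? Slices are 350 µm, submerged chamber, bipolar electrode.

Load by stimulating in the dye, then wash with ADVASEP-7. The wash matters most, because dye stuck throughout the slice otherwise buries the puncta.

Cut off CA3, put the bipolar electrode in stratum radiatum, and find a stimulus giving 50 to 70% of the maximal field EPSP. Add 10 µM NBQX and 50 µM D-AP5 to prevent recurrent activity and plasticity, and keep them in throughout. Apply 10 µM FM1-43 for about five minutes, stimulate at 10 Hz for two minutes, and leave the dye on another minute to catch late endocytosis. Then wash for 20 to 30 minutes in 0.1 to 0.2 mM ADVASEP-7 at 2 to 3 ml/min, without stimulating.

Use a high-NA water objective, excite at around 840 to 900 nm, and collect roughly 520 to 620 nm. Look 25 to 60 µm deep, below the damaged surface, and 100 to 200 µm along the fibres from the electrode. You want spots about 1 µm across, sampled at 0.1 to 0.2 µm per pixel. Take a small stack every 20 to 30 seconds so you can correct drift, and hold the temperature steady at around 30 to 32 °C.

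Keep the ADVASEP-7 flowing through baseline and unloading in both groups, since released dye can linger or be taken up again, making release look slower. The benefit is uncertain and may vary between preparations, so check clearance before quoting absolute rates. FM2-10, which leaves membranes faster, should unload no faster under the same conditions.

Record five minutes of baseline, then unload at 1 to 2 Hz for 10 to 15 minutes, since fast trains can mask presynaptic inhibition. Finish with two minutes at 10 Hz to define the residual, and subtract it. Add adenosine, say 50 µM, only after loading, ten minutes before unloading. Interleave control and treated slices and compare rates per slice or animal. Expect slower unloading with adenosine, and use 100 to 200 nM DPCPX to check that A1 receptors are responsible.

Leave your field electrode in, as the fibre volley confirms steady stimulation despite the blockers. Spend the first mouse on loading alone, including an unstimulated slice. If haze persists, puff the dye locally from a pipette or quench with 50 µM sulforhodamine 101, using a narrower green filter.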